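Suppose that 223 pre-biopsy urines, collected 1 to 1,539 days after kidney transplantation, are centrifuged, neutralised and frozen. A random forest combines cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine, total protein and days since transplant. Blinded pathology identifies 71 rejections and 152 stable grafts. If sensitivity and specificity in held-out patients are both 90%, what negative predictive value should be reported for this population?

Let's put the patients into a two-by-two table. We have 71 rejections among 223 samples, a prevalence of 31.8%. At 90% sensitivity, we expect 63.9 true positives and 7.1 false negatives. At 90% specificity, our 152 stable grafts give 136.8 true negatives and 15.2 false positives.

Before dividing, we should consider the earliest samples. Surgery raises donor cell-free DNA in blood for roughly the first week or so, and early urine could carry a similar injury signal. Could that mimic or mask rejection? It could in an individual, but that window is a small part of a range reaching 1,539 days, and the model includes time since transplant alongside several other markers. More decisively, our sensitivity and specificity come from held-out patients, so any errors caused by surgery are already counted. To bring the negative predictive value down to 90%, we would need about 15 missed rejections, twice what the stated sensitivity allows.

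We should also ask whether we have the right prevalence. Routine surveillance patients would probably have less rejection, and so a higher negative predictive value if accuracy held. But we are asked about this biopsied population, so 31.8% is the figure to use.

We therefore divide true negatives by all negatives: 136.8 divided by 143.9 is 0.951. We should report a negative predictive value of about 95% at a rejection prevalence of 32%, meaning that roughly one negative result in twenty would be a missed rejection.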